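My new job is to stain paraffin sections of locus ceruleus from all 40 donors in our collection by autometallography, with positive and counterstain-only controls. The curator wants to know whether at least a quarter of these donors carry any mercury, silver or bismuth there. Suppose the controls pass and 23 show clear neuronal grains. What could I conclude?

I'd be counting carriers with a method that responds to only some versions of what they carry. That produces an undercount whenever other versions occur alone. This stain requires reactive inorganic deposits, and despite its sensitivity, perhaps half or more of unstained cases show metal by laser ablation ICP-MS. It's usually silver, probably in another chemical form. So several of my 17 negatives could well be carriers.

Could that change my answer? The curator has asked about a minimum, which is ten donors. Every missed carrier would push 23 further above it.

Choosing cases for mapping would be different, since neither method can screen for the other. So would naming the grains as silver, which takes a silver-removal control even with a map. I'm doing neither. I'll stain as planned and, given that result, report that at least 23 of 40 carry metal, comfortably over a quarter.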